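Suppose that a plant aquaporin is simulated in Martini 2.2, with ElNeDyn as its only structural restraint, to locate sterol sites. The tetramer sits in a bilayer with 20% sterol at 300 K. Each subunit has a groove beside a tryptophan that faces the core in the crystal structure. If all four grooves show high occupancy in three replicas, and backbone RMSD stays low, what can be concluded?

Model answer: Twelve agreeing grooves are twelve copies of one model, in which only some coordinates are tied to experiment. An error in the remaining coordinates can recur in every copy. Agreement therefore shows reproducibility, and the stability of the tied coordinates says little about the rest.

The tied coordinates here are the backbone, and the rest include the tryptophan. In monoamine transporters modelled this way, a tyrosine can leave the core for the membrane and considerably change cholesterol binding. Whether an aquaporin does likewise is unknown. Obstruction would lower occupancy, but an exposed ring might instead offer sterol a surface to lie against, and a site made by the model would be credited to the plant.

No native site can be claimed until the groove's side chains have been checked against the atomistic structure. Measure the distance from the tryptophan's outermost bead to a core backbone bead, do the same for bulky neighbours, and sort the frames into native and flipped. Calculate occupancy separately for each set. High occupancy in plentiful native frames would support the site. If a flip changes occupancy, or native frames are too few to tell, use atomistic simulations and experimental structures to decide whether it is artificial. If so, rerun from the inward orientation, with that residue restrained in all four subunits throughout production.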